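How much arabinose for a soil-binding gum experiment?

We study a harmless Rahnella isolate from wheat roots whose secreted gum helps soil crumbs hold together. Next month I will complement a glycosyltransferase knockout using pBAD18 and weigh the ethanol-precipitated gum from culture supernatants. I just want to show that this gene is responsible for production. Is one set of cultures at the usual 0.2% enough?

Best answer: Run two sets, one at 0.2% (w/v) and one with none, and give them equal standing. Use medium without glucose so that you do not repress the promoter, and compare each set with the knockout carrying empty vector and with wild type.

The reason comes from one putative glycosyltransferase in Erwinia amylovora, EAMY_2231. On pBAD18 it restores secreted polysaccharide without inducer, yet standard induction leaves the strain looking uncomplemented. Whether Rahnella does this is an open question, and a single induced set could not distinguish it from having the wrong gene.

If your induced yield is low, give the wild type the construct or empty vector and grow each with and without arabinose. Follow growth and gum per cell density. A reduction in either, comparing induced construct with induced vector, tells you that expression is harmful, though not how. The low yield then cannot rule out your gene.

No rescue in either set calls for intermediate doses or the native promoter. Repeatable rescue in either is complementation, so collect your gum under that condition.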